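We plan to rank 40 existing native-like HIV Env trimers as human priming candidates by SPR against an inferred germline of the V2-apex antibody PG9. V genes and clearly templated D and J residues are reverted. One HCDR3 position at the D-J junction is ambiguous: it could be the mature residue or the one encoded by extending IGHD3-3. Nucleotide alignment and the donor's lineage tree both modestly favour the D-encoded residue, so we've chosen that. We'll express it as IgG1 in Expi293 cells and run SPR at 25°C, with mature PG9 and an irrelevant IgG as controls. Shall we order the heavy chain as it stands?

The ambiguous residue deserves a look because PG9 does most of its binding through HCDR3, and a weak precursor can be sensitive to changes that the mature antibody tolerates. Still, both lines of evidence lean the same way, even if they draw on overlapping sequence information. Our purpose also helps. We want to prime many people, so which residue do their precursors usually carry here? One donor's history cannot tell us. The end of D is often trimmed away, and added nucleotides or the J segment may fill the position, so a third amino acid could outnumber both our candidates.

This can be counted. We'll search deep repertoires from several unexposed people for long HCDR3s matching our D and J residues at the same spacing, allowing anything at the ambiguous site, and tally independent clonotypes. The leader should survive dropping any one donor.

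Ordering now risks selecting trimers for an uncommon junction. We'll wait for that tally and order the heavy chain with the most frequent residue, whatever it does to binding.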